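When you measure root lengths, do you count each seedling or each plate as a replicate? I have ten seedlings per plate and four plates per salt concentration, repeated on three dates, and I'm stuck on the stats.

Count the plate. Salt is applied to the plate, and its ten seedlings share the same agar and conditions, so they are subsamples. You have 12 plates per concentration, in three independent experiments, and treating that as 120 replicates would make your p-values too small.

I'd analyze it this way:

- Average the seedlings on each plate, giving one row per plate with its date, concentration and mean length.
- Run an ANOVA with salt as the treatment and date as a block, which removes overall differences between runs. In R, use lm(mean_length ~ factor(salt) + factor(date)).
- Use Dunnett's test to compare each concentration with the control, or Tukey's if you need every pair. The emmeans package handles both.
- Check the residuals. If the spread increases with root length, analyze log lengths.

Plot each date separately too, because that model assumes the salt effect is similar across runs. If it varies noticeably, average the four plates for each concentration and date, then fit the same model with n = 3. That has less power, but directly tests whether the effect holds across experiments.

If seedling numbers end up very uneven, a mixed model on individual roots is better, with salt and date as fixed effects and plate as a random effect. Give every plate a unique ID. With balanced data, it gives essentially the same answer as plate means. If you're also comparing genotypes, the genotype by salt interaction is what tests for a difference in sensitivity.

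Apply one exclusion rule throughout, and record ungerminated seeds separately rather than as zero lengths, since salt also delays germination.

For the figure, show plate means colored by date, with the estimated mean and 95% confidence interval. The legend can read, "n = 12 plates per concentration, ten seedlings per plate, from three independent experiments."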